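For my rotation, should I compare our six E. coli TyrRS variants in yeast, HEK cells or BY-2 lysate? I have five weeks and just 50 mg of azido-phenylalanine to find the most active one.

I'd use BY-2 lysate, assuming it's already available. E. coli TyrRS works well there, results come overnight, and a 50 µL reaction at 1 mM needs only about 10 µg of azido-phenylalanine.

Spend two weeks purifying the six His-tagged enzymes and preparing suppressor tRNA. Then compare them at matched concentrations, say 0.1, 0.5 and 2 µM, since excess enzyme hides differences. Run an amber GFP reporter in triplicate with and without the analogue, alongside wild-type GFP. Include wells lacking only the synthetase, as BY-2's own enzymes appear to load this analogue onto the tRNA. If those are nearly as bright, lower the analogue or tRNA. Rank by both gain over those wells and no-analogue background, because the brightest variant may be charging tyrosine. Keep the azide away from light.

Choose HEK cells if the winner is destined for mammalian work, if host charging still masks differences, or to avoid purification, as a 96-well plate needs only about 2 mg. Yeast makes more sense for selecting from large libraries.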